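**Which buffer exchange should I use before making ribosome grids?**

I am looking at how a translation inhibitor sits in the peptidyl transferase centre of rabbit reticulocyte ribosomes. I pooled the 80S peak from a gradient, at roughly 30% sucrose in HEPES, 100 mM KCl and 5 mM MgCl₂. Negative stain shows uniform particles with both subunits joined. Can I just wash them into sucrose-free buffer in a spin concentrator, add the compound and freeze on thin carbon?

**Best answer**

The standard approach is to wash out the sucrose for better contrast, and its flaw is that isolated subunits can then aggregate or lose peripheral order, even while giving an excellent core map. For free 60S, I would keep about 12% during concentration and about 1.2% on the grid.

You pooled the 80S peak, however, and your particles have both subunits joined. Assembled ribosomes reportedly do not need sucrose and are routinely imaged without it. Go ahead with your plan.

1. Prepare cold, sucrose-free buffer with 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM MgCl₂ and 1 mM DTT. Keeping the salt and magnesium at your gradient's levels helps the subunits stay associated.
2. Dilute the pool tenfold with it and concentrate back to the starting volume at 4 °C. Mix gently between short spins, and do not let the membrane dry.
3. Do this three times in all. Residual sucrose is the starting concentration divided by the product of the dilution factors, so 30% becomes about 0.03%.
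4. Concentrate as needed, clear the sample with a brief spin and measure its absorbance at 260 nm. Around 100–200 nM is a reasonable starting range for continuous carbon.
5. Incubate with the inhibitor at a concentration well above both its dissociation constant and the ribosome concentration. Keep any organic solvent low, and include the compound in later dilutions.
6. Pipette 4 µL onto a glow-discharged thin-carbon grid at 4 °C. Allow about 40 seconds for adsorption, then blot and plunge.
7. Screen for thin ice and evenly spread particles, adjusting concentration and blotting as usual. Confirm in the first class averages that the ribosomes are still 80S.
8. Collect, classify and refine normally, focusing on the large subunit to examine the binding site.

Some blurring of the L1 stalk and long expansion segments is expected, because they move in intact ribosomes too. That alone would give you no reason to remake this sample.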